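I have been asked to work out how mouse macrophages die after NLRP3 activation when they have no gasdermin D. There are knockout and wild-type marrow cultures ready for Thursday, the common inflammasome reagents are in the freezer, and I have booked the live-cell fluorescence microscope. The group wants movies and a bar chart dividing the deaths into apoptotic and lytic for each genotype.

Most people would reach for nigericin and count swollen versus shrunken cells, since ATP causes distracting blebs. But nigericin can make knockouts balloon despite active apoptotic caspases, probably through its own osmotic action. My chart could come out backwards. I'll use 5 mM ATP.

Could a caspase-3/7 reporter rescue the nigericin plan? Positivity won't, because pyroptotic cells light up too. I need its head start over membrane failure, which should be roughly an hour across ATP-treated knockouts and slight with nigericin.

So I'll prime for three hours with 100 ng/mL LPS, adding reporter and 0.1 µg/mL propidium iodide (PI) two hours before stimulation. After a baseline, I'll film every few minutes, continuing past two hours.

For each cell, I'll subtract reporter onset from PI onset. Shrinking, fragmenting cells with lags beyond the wild-type range count as apoptotic. Swollen cells within that range count as lytic, and mismatches stay ambiguous. Passing blebs won't count, and I need an NLRP3-inhibited ATP well.

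Other groups report mixed results, so I'll check both triggers in our cultures.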